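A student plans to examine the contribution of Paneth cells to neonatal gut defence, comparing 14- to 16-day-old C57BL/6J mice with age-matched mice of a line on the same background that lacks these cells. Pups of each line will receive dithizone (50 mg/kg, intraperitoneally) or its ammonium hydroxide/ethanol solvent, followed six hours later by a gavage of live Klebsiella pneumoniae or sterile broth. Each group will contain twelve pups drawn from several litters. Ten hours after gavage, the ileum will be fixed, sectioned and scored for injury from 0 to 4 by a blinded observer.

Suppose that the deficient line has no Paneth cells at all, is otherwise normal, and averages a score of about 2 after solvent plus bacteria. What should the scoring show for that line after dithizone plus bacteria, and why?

Dithizone is useful in this model because it binds the abundant zinc in Paneth cell granules and selectively damages those cells. In normal pups, this weakens antimicrobial defence before the Klebsiella arrives. The deficient pups already lack that defence, which fits their score of about 2 with solvent and bacteria, and they have no Paneth cells for the drug to remove.

Could dithizone add injury by binding zinc elsewhere and loosening tight junctions? It would have to deprive ordinary enterocytes of enough zinc, for long enough, to cause visible tissue damage within sixteen hours. A single dose may lower circulating zinc temporarily, but that small pool is replenished from tissues, and most enterocyte zinc is tightly bound to proteins, unlike the readily chelated store in Paneth granules. A brief dip is unlikely to move a coarse histological score, and the deficient pups given dithizone and sterile broth will reveal any injury from the drug alone.

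A score of 2 also leaves room for worsening on a scale that runs to 4, so an unchanged result would not be a ceiling effect.

The deficient line should therefore average about 2 after dithizone plus bacteria, essentially the same as after solvent plus bacteria, because the cells through which dithizone promotes injury are already absent.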